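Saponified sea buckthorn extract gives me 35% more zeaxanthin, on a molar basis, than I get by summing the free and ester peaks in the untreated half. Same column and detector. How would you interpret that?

Most likely the untreated sum is missing esters, since saponification cannot create zeaxanthin. I would check these in order:

1. Esters may be overlooked, hidden under carotenes, retained on the column or incompletely redissolved. Use more MTBE for redissolving, extend the strong solvent hold and inspect late peaks' spectra. Zeaxanthin dipalmitate can also be lost within hours in a chilled autosampler, probably by crystallizing. If your vial waited cold, warm it to room temperature, mix and reinject. If the esters recover, run the tray at 20 °C.
2. The calculation may be biased. Free and esterified zeaxanthin have essentially the same molar absorptivity, so use one molar calibration without further correction for fatty acid mass.
3. Something liberated, probably lutein, may coelute with zeaxanthin. Compare spectra across the peak and flatten the gradient if needed.

The quickest test is to measure both halves at 450 nm in the same solvent at room temperature, correcting for dilution. Similar absorbances implicate the tray, chromatography or calculation. If the saponified half reads about 35% higher, repeat the split, checking volumes, dissolution and any internal standard correction.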